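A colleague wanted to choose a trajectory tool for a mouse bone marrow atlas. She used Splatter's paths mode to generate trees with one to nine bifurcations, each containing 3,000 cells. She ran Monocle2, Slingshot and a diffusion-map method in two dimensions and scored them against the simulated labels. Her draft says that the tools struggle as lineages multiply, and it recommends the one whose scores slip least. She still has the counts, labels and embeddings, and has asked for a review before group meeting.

The recommendation is premature, because the simulated data may be deteriorating as the trees grow. Splatter changes expression from one waypoint to the next without making new branches head away from old ones. Distant parts of the tree can land side by side, and tools then join them. These short-circuits multiply with branching and hurt some tools far more than others, so her ranking may reflect tolerance of overlap. I would ask for six changes, of which the first three matter most.

1. Measure the overlap. Colour each embedding by true branch and look for segments folding back. Calculate the fraction of nearest-neighbour edges joining branches that share no branchpoint, in normalized expression space and in every embedding. Overlap everywhere points to the simulation, while overlap in one embedding points to that embedding. This diagnostic is unvalidated, so read it alongside the plots.

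2. Plot that fraction against bifurcation count, then plot accuracy against it within each level. Base the main comparison on levels where short-circuits are rare, and report the rest separately. Her own plots should set the cutoff.

3. Repeat with a differently built simulator, such as PROSSTT, and check it identically. Keep cells per branch constant, since her fixed total starves the larger trees.

4. Retain more dimensions as branching increases, and test whether the ranking changes. Two dimensions can create overlaps by themselves.

5. Score branch assignment with normalized mutual information, which penalizes both splitting and merging. Score pseudotime along the longest true trajectory, since parallel branches have no common order. Use gamma = (C − D)/(C + D), where C and D count concordant and discordant cell pairs.

6. Recommend a tool only if it leads on well-separated trees from both simulators. A lead confined to overlapping trees matters only if marrow has similar geometry.

Evidence for this artefact is limited. If her branches prove to diverge properly, it does not explain the decline.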